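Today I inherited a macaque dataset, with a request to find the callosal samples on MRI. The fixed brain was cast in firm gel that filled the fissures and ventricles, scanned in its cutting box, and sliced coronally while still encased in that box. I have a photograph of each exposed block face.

Would I need to fit the hemispheres separately? That helps when they shift relative to each other after scanning, so that one cut meets different MRI depths. Here the gel held them in the same position for both scanning and slicing, so I will fit one surface across the whole face.

I will use a whole-brain mask, find the rigid pose, refine it with an affine fit, and add gentle 3D deformation if needed. After checking gray-white overlays and a few independent landmarks, I can transfer the callosal outlines.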